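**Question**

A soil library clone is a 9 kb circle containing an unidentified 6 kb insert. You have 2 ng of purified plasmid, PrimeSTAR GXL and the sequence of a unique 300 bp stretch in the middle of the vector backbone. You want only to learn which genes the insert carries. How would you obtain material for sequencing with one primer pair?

**Model answer**

Scarcity might seem a problem, but 2 ng is ample for PCR.

Amplifying a circle from one site has a cost, because the primers substitute their own sequence for the template's. Back-to-back primers conceal about 50 bases. When those matter, facing primers spanning 130 bp are the better choice: on 8-11 kb circles, GXL makes the full circle plus that overlap almost as efficiently, despite the competing short product, and each site gains an internal copy.

Here the concealed bases lie in the backbone, and nothing in them could change which genes the insert carries. The conventional design is therefore right. Place back-to-back outward-facing primers in the known stretch, amplify for 30 cycles and check for a 9 kb band. Sequence and assemble the product, discard the vector portion and annotate the insert.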